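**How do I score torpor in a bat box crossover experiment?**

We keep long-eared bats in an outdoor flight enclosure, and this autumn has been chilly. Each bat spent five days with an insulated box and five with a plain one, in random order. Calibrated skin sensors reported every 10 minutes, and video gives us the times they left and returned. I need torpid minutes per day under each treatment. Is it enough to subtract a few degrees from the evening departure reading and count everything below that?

**Best answer**

That could erase much of the torpor you want to measure. A bat in cool weather can fly off while its sensor still reads cold. Subtract a few degrees from that, and hours of torpor end up above your threshold. Switching to the mode won't help if the animal has been cold for most of the week.

Use the warm end of each animal's record instead:

1. Put all ten days of its valid readings together. Individual days may have no warm period, and pooling gives both box types the same yardstick.
2. Compute threshold = 80th percentile − 3°C. Thus, 36°C would give 33°C.
3. Mark every run of two or more readings below threshold as torpor.
4. Count days from the last return to the box until the next departure. When a bat skips its night out, go from midnight to midnight. Drop days with more than an hour missing.
5. Add up each day's torpid minutes and save its lowest temperature too.

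Before testing for a box effect, overlay the percentile and threshold on each trace. This matters most, because unless a bat was warm for more than about 20% of its readings, the percentile will be cold as well. A threshold around 22–29°C, or a long cold stretch classed as normal, means it has failed. Compare thresholds across animals and treatment orders too.

Keep any such bats, but describe their totals as "at least" values. See whether your box effect survives a higher percentile, other margins and leaving them out, and whether the daily lows agree. Those checks are sensible, though untested, and no percentile helps a bat that never read warm.

Finally, 80 and 3 are practical choices without physiological validation. Skin and core can differ by as much as 6°C, so a firmer boundary would take concurrent core temperatures or respirometry.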